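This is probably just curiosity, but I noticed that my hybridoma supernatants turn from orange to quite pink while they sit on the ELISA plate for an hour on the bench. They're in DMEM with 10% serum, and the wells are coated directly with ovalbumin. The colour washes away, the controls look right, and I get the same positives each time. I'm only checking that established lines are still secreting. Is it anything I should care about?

No, that's normal, and you can carry on as you are. DMEM is buffered with bicarbonate, which relies on the incubator's CO2 to hold its pH. On the bench, CO2 escapes quickly from the small volume in each well, the pH drifts up to around 8 or a little beyond, and the phenol red turns pink. Most antibodies bind perfectly well under those conditions, and the dye is washed away before you develop the plate.

With sound controls and the same positives each time, your assay is doing all you need for a secretion check. If you ever want to compare titres closely, or a weak line starts reading erratically, dilute the supernatants in your usual ELISA diluent or add 20 to 25 mM HEPES at pH 7.2 to 7.4 to limit the drift. A plate sealer also slows it and reduces evaporation from the edge wells.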